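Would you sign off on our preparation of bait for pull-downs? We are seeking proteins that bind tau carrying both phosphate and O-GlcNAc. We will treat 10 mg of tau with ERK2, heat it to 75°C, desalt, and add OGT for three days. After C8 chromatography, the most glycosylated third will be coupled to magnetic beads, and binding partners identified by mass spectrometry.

Choosing the best third assumes that the column will rank molecules by one minor feature after an earlier step has made them differ in many. Those extra differences can scramble the ranking.

In your plan, ERK2's assortment of products will probably bury the retention change due to sugar. You would discard two thirds of the protein for bait no better than the crude mixture, and might miss sugar-dependent partners.

Please reorder it, since C8 gives no detectable O-GlcNAc enrichment once tau is phosphorylated. Begin with 0.8 mM unmodified tau, 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C. Fractionate, pool by mass, and send the desalted poor fractions around again. You forgo only a 1.4-fold glycosylation boost, and overall phosphorylation barely suffers. Treat the desalted, enriched pools with ERK2, then heat, spin, desalt and couple all of it.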